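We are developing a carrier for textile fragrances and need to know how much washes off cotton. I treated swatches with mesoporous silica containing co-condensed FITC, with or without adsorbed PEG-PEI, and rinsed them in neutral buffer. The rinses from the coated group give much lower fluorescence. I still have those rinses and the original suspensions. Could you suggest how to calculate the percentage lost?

Weak fluorescence could exaggerate your coating's staying power. Despite its positive charge, PEG-PEI may cut brightness around 5- to 20-fold. That range is provisional, so first measure the blank-corrected coated-to-bare ratio at identical silica concentrations and settings.

Next, calibrate each formulation against its own original suspension, diluted in rinse buffer. Dissolve the silica in rinses and calibrators alike by rocking overnight in 1 M NaOH. Excite at 490 nm and read at 520 nm. Concentration equals (signal − blank)/matching slope, and percentage lost equals 100 × concentration × rinse volume/applied mass. Any leached dye counts too.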